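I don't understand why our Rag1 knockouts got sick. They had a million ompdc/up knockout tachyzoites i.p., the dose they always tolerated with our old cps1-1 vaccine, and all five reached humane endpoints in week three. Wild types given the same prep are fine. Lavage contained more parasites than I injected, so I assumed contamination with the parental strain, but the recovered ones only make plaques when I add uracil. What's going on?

Your knockout is most likely replicating slowly in the mice while remaining a uracil auxotroph. The ompdc/up strain starts dividing at around 1 µM uracil, whereas cps1-1 needs tens of micromolar, so a safe dose of one doesn't carry over to the other. The plaque assay shows that it can't grow in unsupplemented medium, but a mouse supplies pyrimidines, including uridine and some uracil. Wild types clear a slow grower once T cells respond, whereas Rag1 knockouts only hold it back temporarily, which fits week three. T cells also restrain the inflammation it provokes, so even a modest burden can be fatal without them. Parental contamination or reversion would give plaques without uracil and, in an RH background, should have killed the wild types too.

I would check two things.

1. Your strain probably gets enough uracil from the mouse, since deleting UP restricts uridine use but leaves uracil salvage through UPRT intact. That source is unproven in vivo, but you can check your stock's threshold in culture.
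2. Less likely, your stock may be, or contain, the ompdc single knockout. This would also pass your plaque test, but retains UP and can use host uridine more readily.

Compare the inoculum and recovered parasites with cps1-1 across a uracil titration, using zero and twofold steps from 0.25 to 512 µM. Wash the parasites twice to remove uracil, use dialysed serum, count parasites in 50 random vacuoles per culture at 32 hours, and follow total numbers for a week or two, because slow growth may never make a visible plaque. If only the recovered parasites grow at low concentrations, they have adapted in the mouse. To exclude the single knockout, PCR the inoculum and recovered parasites for both deletions and for the intact UP coding sequence, and titrate uridine separately from zero to about 250 µM with several points below 10 µM.

Return to cps1-1 for the Rag1 knockouts, or irradiate the new strain at 150 to 200 Gy and confirm arrest with uracil present. If UP is present, reclone or obtain a verified stock, but expect even that to be lethal to these mice at a million. Lowering the dose may only delay illness, so pilot any new strain or dose for at least four weeks with wild-type controls.

Freeze the recovered parasites now, and tell your vet before dosing more immunodeficient animals.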